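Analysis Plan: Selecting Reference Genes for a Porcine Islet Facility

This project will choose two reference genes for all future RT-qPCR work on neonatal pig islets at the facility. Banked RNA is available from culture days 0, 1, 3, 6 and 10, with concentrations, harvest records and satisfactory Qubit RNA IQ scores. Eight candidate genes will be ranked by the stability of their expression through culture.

Ranking will be restricted to RNA that passes electrophoresis. Otherwise, it could favor genes that merely decay alike and reject genes whose expression is stable. IQ will not determine eligibility, because severely fragmented RNA can score well. Day 0 and day 1 extracts will be presumed degraded, since RNA integrity numbers (RIN) of roughly 2 to 3 are expected while acinar cells persist.

Each extract will be run on a TapeStation before reverse transcription, and its recorded acinar contamination will be tabulated. Values of at least 7 will qualify, values from 5 to 7 will be flagged, and lower values will be excluded. Retained days must have similar integrity. We will check the threshold by graphing unnormalized Ct against RIN at constant input.

Should the first two harvests fail, the recommendation will cover day 3 onward only. The report will list RIN and exclusions by day.

Because the evidence on IQ is slim, a side analysis will compare IQ, RIN and Ct across the full quality range, including excluded extracts.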